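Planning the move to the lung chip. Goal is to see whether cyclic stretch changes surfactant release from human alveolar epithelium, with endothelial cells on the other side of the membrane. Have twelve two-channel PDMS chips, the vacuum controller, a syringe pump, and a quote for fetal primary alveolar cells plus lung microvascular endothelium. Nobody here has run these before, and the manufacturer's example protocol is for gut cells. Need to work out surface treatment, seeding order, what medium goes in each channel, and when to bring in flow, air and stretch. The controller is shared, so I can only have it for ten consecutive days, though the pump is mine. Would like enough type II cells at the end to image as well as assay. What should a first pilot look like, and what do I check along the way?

I'd mature the chips on the pump and save the controller for stretch. Use four for practice, then four stretched and four unstretched.

1. Plasma-treat, then coat overnight with collagen IV and fibronectin, each around 100 µg/mL.
2. Seed endothelium underneath (8 million/mL), inverted for two hours, then minimally passaged epithelium above (3 million/mL).
3. Next day, perfuse at 30 µL/hour, degassed to prevent bubbles, with endothelial medium below and expansion medium above (CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10, Jagged-1 peptide).
4. Stay submerged for 7 to 14 days, even once confluent, since fetal type II cells accumulate better before air. Chips may differ from inserts, so stain practice chips for HTII-280 on days 7 and 14 (pro-SP-C overcounts here).
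5. If leak-free, introduce air, feeding low-serum medium with dexamethasone, cAMP, IBMX and KGF below.
6. After a week at air, confirm HTII-280 on a practice chip, then stretch at 5% and 0.2 Hz.
7. Collect apical washes before stretch and at 1, 24 and 72 hours for phosphatidylcholine and LDH (to flag damage), then fix for imaging.

If type II cells fade at air, try stretching earlier.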